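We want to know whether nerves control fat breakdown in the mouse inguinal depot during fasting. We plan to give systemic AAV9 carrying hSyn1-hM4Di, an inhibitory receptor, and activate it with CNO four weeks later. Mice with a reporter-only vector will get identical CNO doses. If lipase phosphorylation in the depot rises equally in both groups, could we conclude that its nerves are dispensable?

Best answer: Side effects of CNO are the usual objection, but your controls receive it too.

I'd question the assumption that a promoter's reputation tells you which cells it reaches. When an intervention spares part of a population, the spared members carry on working, and the whole population looks unimportant. In the mouse cochlea, every hair cell makes MYO7A protein, yet the standard Myo7a promoter is essentially silent in basal outer hair cells, probably because they start the transcript elsewhere.

Your nerves mostly contain synapsin, but systemic AAV9 with its promoter, hSyn1, can miss both the tyrosine hydroxylase (TH) and CGRP classes of axon in this depot. The reason is unknown. Those fibres could keep signalling through the fast, and you would dismiss nerves that you never silenced.

So no, not yet. Labs report mixed results, so first co-stain whole mounts for your vector's tag, TH and CGRP, and score each class. Anti-GFP staining doesn't rescue the missing reporter signal. Switch to EF1α, which reaches both classes with less non-neuronal expression than CAG, and restrict the receptor with a Cre-dependent construct in a suitable driver line. Injecting about 3e11 vector genomes of PHP.S into the depot limits spread, but budget for only about 30% coverage of the targeted axonal area. At that level, an unchanged response still wouldn't exclude a role for the nerves.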